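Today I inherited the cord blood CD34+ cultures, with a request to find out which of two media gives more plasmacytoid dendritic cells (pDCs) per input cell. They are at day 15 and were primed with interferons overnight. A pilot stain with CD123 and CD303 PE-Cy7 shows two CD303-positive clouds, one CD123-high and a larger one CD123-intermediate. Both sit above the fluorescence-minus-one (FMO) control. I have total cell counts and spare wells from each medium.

Before adding those clouds together, I need to know whether the intermediate cells really carry CD303. In these cultures they can bind the reagent nonspecifically, probably through the Fc receptor CD64. The FMO contains no CD303 antibody, so it cannot reveal this, and a conventional Fc block may leave the signal untouched. Human IgG combined with a commercial Fc blocker can nearly eliminate it while sparing true staining.

1. I will split a sample into no block, our usual block, purified human IgG, TruStain FcX, and IgG plus FcX. Because PE-Cy7 is a cyanine tandem, I will also test IgG plus a monocyte blocker to suppress dye binding.
2. I will start with 2.5 µL of each blocker in 50 µL total, titrating the IgG because stocks vary. After 15 minutes at room temperature, I will stain without washing.
3. Within live, lineage-negative, CD11c-negative cells, I will compare CD303 intensity and percent positive for each CD123 population. I want the condition that minimizes intermediate signal and preserves CD123-high staining.
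4. If the intermediate signal collapses, I will call those cells CD303-negative. If it persists, I will check CLEC4C mRNA in sorted subsets. Any sample I cannot restain gets its intermediate signal marked as unverified.
5. For each medium, I will multiply the fraction of live cells that are CD123-high and still CD303-positive by the live cell count, then divide by input cells.

Counting both clouds could inflate yield by (high + intermediate)/high, easily severalfold.

To check function, I can prime with IFN-β and IFN-γ for 24 hours and stain intracellular IFN-α after 5–12 hours of CpG-A. I expect a minority of high cells to respond, and hardly any intermediate cells.

The evidence for this approach is narrow and CD64's role is inferred, so my own tubes must decide.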